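Dear student,

Whatever a method cannot separate from an object tends to be recorded as part of it. Host RNA found with purified virus shells looks like cargo, especially when it resists digestion. Yet cells containing no shells also yield resistant RNA after the same purification. Recovering two things together doesn't establish that one contains the other. That brings me to your plan.

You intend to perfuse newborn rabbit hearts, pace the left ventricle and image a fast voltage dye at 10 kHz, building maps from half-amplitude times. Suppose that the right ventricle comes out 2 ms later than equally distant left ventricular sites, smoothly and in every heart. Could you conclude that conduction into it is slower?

Your camera also recovers things together, namely light from the wall and light from beneath it. Think of the thin right wall as the shell, and septal fluorescence as the accompanying RNA. In mice under such pacing, a slow second phase, probably from the septum, often heightens the upstroke and makes its midpoint about 2 ms late. I can only suspect this in rabbits, but it could explain your whole result.

Look first at barely filtered traces, and ask whether lateness coincides with a fast rise followed by a slow climb. Then rebuild the maps from derivative peaks on the fast rise. In mice this roughly halves the error, so a leftover millisecond proves little. Claim slower conduction only if unipolar electrograms, timed at their steepest downstroke, show the delay too.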